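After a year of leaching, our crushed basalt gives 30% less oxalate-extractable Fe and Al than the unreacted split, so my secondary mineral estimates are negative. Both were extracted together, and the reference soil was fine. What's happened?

Most likely your baseline has weathered away. Oxalate also attacks fresh glass, olivine and magnetite, and probably crushed surfaces and fines most readily. Losing that reactivity during leaching can outweigh any secondary gain, so the subtraction fails even with a sound extraction, and precipitates may still have formed.

Less likely, fines washed out or were missed in sampling, or precipitates aged or were oven-dried into less soluble forms.

Measure Mg and Si in both extracts, since much more from the unreacted split points to primary dissolution. Check the filters and column base for fines, and run dithionite on both splits to catch crystalline Fe oxides.

Report both pools and their net change, and compare any treatments against equally leached controls. Give leachate export, less inputs, separately as minimum release. Without support from SEM or element ratios, call secondary formation unresolved, with the final pools as upper bounds on oxalate-soluble products. Washing out ultrafines next time may help, but won't guarantee a stable baseline.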